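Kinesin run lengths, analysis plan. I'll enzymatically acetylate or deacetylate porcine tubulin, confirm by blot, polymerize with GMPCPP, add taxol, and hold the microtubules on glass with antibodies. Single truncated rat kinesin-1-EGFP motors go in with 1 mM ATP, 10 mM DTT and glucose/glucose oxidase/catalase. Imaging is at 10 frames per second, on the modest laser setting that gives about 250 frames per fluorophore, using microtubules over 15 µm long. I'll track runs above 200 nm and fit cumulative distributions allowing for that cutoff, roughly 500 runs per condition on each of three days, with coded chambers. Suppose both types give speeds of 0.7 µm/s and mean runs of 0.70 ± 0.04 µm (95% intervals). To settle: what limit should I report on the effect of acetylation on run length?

What I actually measure is how far a fluorescent spot travels before it disappears, which could mean detachment, bleaching or reaching the microtubule end. If either of the last two dominated, both conditions would look alike whatever acetylation did.

Bleaching would need to be about as fast as detachment to hide much. A 0.70 µm run at 0.7 µm/s lasts one second, or ten frames, whereas a fluorophore lasts about 25 seconds. Bleaching thus accounts for roughly 4% of terminations at most, and less when a dimer carries two working EGFPs. If motors never detached, bleaching alone would allow runs of about 17 µm. Correcting for it moves the mean only to about 0.73 µm, and a true 10% difference would still appear as about 9.6%.

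Microtubule ends are similarly minor. With lengths over 15 µm, fewer than roughly 5% of randomly landing motors would reach one, so they compress a difference only slightly. My signal mainly reports detachment, and the blot confirms that the two substrates really differ. With no acetylation effect, I would expect just these matching values.

Taking the two intervals as independent, the 95% uncertainty on their difference is √2 × 0.04, or about 0.06 µm, which is 8% of the mean. Allowing for both small losses widens that to about 9%. I would report a difference of 0.00 ± 0.06 µm and conclude that acetylation changes mean run length by less than about 10% in either direction, for this truncated kinesin-1 on GMPCPP, taxol-stabilized microtubules under these conditions.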